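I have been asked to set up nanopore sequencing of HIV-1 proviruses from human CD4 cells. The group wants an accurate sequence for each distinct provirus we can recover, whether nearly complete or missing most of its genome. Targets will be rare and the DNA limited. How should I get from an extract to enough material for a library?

My instinct is to separate sizes or dilute to single templates so that short products cannot take over. That would spend DNA or plates needlessly. With pre-amplified, tagged proviruses, four ten-cycle PCR rounds with cleanups give enough DNA and keep bands from 700 bp to 10 kb.

So I need six cycles on 500 ng with LongAmp Taq and outer primers, followed by a cleanup. Two cycles with nested primers will add unique molecular identifiers (UMIs) and universal tails to both ends, and I will clean up again.

The four rounds use universal primers and ten-minute extensions at 65°C. After each comes a 1.0× bead cleanup, and 10 µl of the 30 µl eluate seeds the next fresh mix.

For analysis, I will group by UMI pair, drop chimeric pairings and require 15 reads per group. Pre-amplification gives one template several tags, so I must also merge duplicates. I expect about a tenth of the input copies back, which is a good reason to lose none on a gel. The sample goes through unfractionated.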